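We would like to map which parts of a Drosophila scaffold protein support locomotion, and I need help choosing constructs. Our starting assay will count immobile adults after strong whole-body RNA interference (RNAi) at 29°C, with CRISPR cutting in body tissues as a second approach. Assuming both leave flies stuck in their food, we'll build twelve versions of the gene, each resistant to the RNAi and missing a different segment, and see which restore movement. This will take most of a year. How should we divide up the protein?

Establish that movement needs this protein before dividing it up. Your map would call a segment essential whenever the construct lacking it fails to restore movement. If the immobility comes from something other than loss of the protein, all twelve could fail for reasons unrelated to their missing segments.

Matching crosses do not remove that risk. In Drosophila, strong RNAi and body-tissue CRISPR against pkm each leave adults mired in food, but nulls, which inherit the gene disabled, show no such defect. Whether your gene is another such case is something only its own nulls can tell you.

1. Obtain two independent nulls and verify them by sequencing. If none are available, perform germline CRISPR with four guides and retain frameshifting deletions. Budget several generations, and hold the construct order meanwhile.

2. Score the nulls at 29°C together with both reagent crosses and controls carrying only the driver that switches the reagents on. Turn vials upside down before adults emerge, or immobile flies will be lost in the food.

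3. If both nulls are immobile, restore the full-length gene. Recovery secures the requirement and supplies the positive control for your map.

4. If the nulls move normally, record the gene as dispensable for this trait at 29°C, without ruling out finer roles. Then test each reagent in null and wild-type backgrounds, comparing each with reagent-free siblings and counting only true nulls in the null crosses. Immobility that remains without a functional target is an artifact of that particular reagent. Its disappearance points toward compensation in the null or, with CRISPR, a side effect of cutting sites that the null lacks.

If the nulls have a defect that the full gene rescues, build the twelve constructs and test them in that background. If the nulls walk normally, shelve this locomotion map.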